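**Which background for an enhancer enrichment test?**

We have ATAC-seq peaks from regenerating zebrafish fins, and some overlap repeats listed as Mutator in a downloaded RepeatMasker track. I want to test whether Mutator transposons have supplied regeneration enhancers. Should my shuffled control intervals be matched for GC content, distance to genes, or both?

**Best answer**

Match both, but first check the families' identity, because no shuffle can detect a wrong name. The track repeats its library's labels, and zebrafish Mutator entries have lacked transposase evidence. Align six-frame translations of each consensus against independently verified Mutator catalytic domains, looking for the DDE triad and its conserved surroundings. Pool only families that pass, or that share termini and target site duplications with one that does. Should none qualify, report Mutator as "none confirmed", which leaves absence unproven, and test the repeats individually as unclassified families.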